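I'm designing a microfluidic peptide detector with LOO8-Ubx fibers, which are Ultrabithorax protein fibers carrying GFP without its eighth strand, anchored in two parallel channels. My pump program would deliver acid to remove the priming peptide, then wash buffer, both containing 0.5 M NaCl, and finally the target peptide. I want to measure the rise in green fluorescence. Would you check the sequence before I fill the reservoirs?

An acid strip and wash at 0.5 M NaCl is the customary choice, but it leaves these fibers with no significant response to fresh peptide, perhaps because the vacant sensor clings to Ubx. Putting 1.0–1.25 M NaCl in both reservoirs restores the response. At 1.5 M, you cannot tell signal from background.

Pump pH 2.0 acid for 10 minutes, then three 10-minute pH 8.0 washes, within that working range. Give one channel 120 µM peptide overnight in phosphate with 0.5 M NaCl and the other buffer alone. Call a detection only when the peptide channel is brighter.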